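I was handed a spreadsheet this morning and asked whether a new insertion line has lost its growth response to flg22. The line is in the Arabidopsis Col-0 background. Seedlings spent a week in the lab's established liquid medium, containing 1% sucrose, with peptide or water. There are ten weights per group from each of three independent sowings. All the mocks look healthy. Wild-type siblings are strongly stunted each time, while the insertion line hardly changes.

My first instinct is to compare percent inhibition between genotypes, and that holds up. Sucrose can mask inhibition in poppy, so in a new species I would test the medium first. These plants are Arabidopsis, however, and their own wild-type siblings respond in this very liquid. The protocol needs no change.

I will calculate 100 × (1 − mean treated weight / mean mock weight) for each genotype and sowing, then test the genotype-by-treatment interaction on log weights, accounting for sowing. If it holds, I will report impaired growth inhibition.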